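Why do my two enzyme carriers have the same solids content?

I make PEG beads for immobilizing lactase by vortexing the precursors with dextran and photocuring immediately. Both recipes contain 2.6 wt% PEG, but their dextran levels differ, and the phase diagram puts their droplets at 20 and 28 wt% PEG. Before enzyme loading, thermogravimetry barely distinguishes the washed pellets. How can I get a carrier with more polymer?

Put more PEG in the tube. Your droplet figures assume equilibrium, whereas vortexing seems to partly merge the phase compositions before curing. Pellet solids consequently follow total PEG concentration, approximately along a straight line.

Make 2.6, 4.0 and 5.3 wt% batches with ample dextran for phase separation. Pack them alike, fit solids against total PEG with an intercept, and interpolate. Expect doubling PEG to give less than double the solids. The rule has limited support, so verify your chosen recipe. Avoid long pauses before curing, which raise solids, and remember that stiffness also reflects the phases' relative volumes.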